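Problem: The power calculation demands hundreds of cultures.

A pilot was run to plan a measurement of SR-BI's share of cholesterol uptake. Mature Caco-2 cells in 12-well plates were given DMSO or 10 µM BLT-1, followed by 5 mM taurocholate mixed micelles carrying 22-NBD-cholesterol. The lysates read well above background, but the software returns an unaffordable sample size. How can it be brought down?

Explanation: Required sample size grows with the inverse square of the effect, and this label offers almost none. Inhibited cells normally retain about 100% of their NBD signal here, even when SR-BI is active. With 21-methylpyrenyl-cholesterol they should retain under 40%.

Action: Replace the tracer and repeat the pilot. Incubate separate wells with 5 µM pyrene or NBD probe for three hours, each with and without BLT-1. After a wash in buffer with 2 mm taurocholate, where the concentration is millimolar, extract with 0.5% SDS. Quantify against lysate-based standards at 330/400 nm for pyrene and 470/530 nm for NBD (excitation/emission). Enter the pyrene difference and variance into the software. Use your own measured values, because experience is inconsistent across labs and the contrast needs checking locally.

Controls: Challenge NBD with different carriers, ezetimibe and depletion of SR-BI or NPC1L1 before using it to represent passive entry. Large ezetimibe doses can curb its uptake by Caco-2, and loss of the SR-BI gene can curb it in mouse macrophages.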